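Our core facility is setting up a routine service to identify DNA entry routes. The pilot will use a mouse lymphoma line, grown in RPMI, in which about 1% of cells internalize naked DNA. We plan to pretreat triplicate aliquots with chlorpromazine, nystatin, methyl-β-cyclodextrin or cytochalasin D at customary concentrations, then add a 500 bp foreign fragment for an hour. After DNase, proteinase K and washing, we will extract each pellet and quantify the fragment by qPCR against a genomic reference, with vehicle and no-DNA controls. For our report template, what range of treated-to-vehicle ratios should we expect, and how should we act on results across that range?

My first instinct is a scale from zero to one, with one meaning no effect and low values implicating a pathway. That works for something like transferrin, where nearly every cell takes up cargo and a few damaged cells barely move the average. Here, 99% of cells contribute genomic reference but almost no fragment, so a small change in them could swamp the signal.

Could these drugs cause one? Chlorpromazine is a membrane-active cationic amphiphile, nystatin perturbs sterol-containing membranes, and cyclodextrin extracts cholesterol. Customary doses come largely from adherent lines and may be harsh on lymphoma cells. If just another 2% of cells admitted a similar load, my ratio would be three. Cytochalasin could also alter entry by loosening the cortex. DNase should clear cells that stay open, but cannot reach DNA in cells that reseal. Induced entry could even mask real inhibition and return a ratio of one.

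Low values are ambiguous too, because losing the competent 1% would abolish uptake with almost no change in overall viability or the reference. Meanwhile, surface DNA surviving digestion sets a floor that the no-DNA control cannot measure. Triplicates resolve none of this.

I would therefore add two controls: a DNA-exposed sample kept on ice to estimate the floor, and parallel flow cytometry with labelled fragment and an impermeant dye present throughout uptake, counting the intact, DNA-positive cells.

A ratio below one, beyond replicate scatter and without cell loss or leakage, would provisionally implicate a drug-sensitive route. A ratio near one would mean no net effect, without excluding that route. A ratio above one would be reported as enhanced entry, with no route assigned. Leakage or cell loss at any ratio would mean repeating at a lower dose, and a vehicle signal near the floor would void the run.

There is a real risk that these inhibitors will increase the signal, so I would use a logarithmic template running from near zero to well above one, allowing severalfold or larger increases with no fixed ceiling.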